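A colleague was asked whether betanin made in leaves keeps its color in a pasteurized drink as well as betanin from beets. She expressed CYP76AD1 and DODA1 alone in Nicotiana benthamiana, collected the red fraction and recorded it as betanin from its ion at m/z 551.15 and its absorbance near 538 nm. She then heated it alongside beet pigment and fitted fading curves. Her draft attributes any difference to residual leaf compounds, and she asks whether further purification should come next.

Further purification should wait, because the curves may describe two different molecules. Without an added glucosyltransferase, these leaves are expected to make mainly gomphrenin I, probably because a host enzyme puts glucose on position 6 of betanidin. Betanin carries it on position 5. Her mass and absorbance readings fit either, so a difference in fading cannot yet be blamed on impurities.

She should run unheated material beside betanin and gomphrenin I standards, isolating the latter from Gomphrena globosa flowers if necessary. A suitable starting point is C18 with 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes. Once the standards separate, she should compare retention times and spike with each in turn, using fresh aliquots. Only the matching compound will leave a single, larger peak. This check matters because the gomphrenin I expectation rests on little evidence.

If it is confirmed, she should relabel the curves. To answer the original question, she must remake the leaf pigment with a 5-O-glucosyltransferase included, verify betanin and repeat the heating.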